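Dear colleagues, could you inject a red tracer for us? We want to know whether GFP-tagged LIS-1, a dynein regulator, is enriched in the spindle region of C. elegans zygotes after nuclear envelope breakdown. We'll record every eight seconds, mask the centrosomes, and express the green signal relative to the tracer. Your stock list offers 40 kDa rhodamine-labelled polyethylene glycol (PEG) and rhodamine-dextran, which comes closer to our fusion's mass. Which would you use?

Your whole answer will be measured against one added material that is presumed to do nothing. Whenever such a control shifts the readout in the direction being sought, a real difference shrinks. In mouse optogenetics, light delivered during the delay and test of a maze task can abolish novelty preference even in controls lacking the light-sensitive protein, possibly by distracting them. A true memory deficit then has nowhere to show.

For you, the equivalent would be a tracer that concentrates around the spindle. Dynein and several regulators peak at only about 1.5–1.7 times initial embryo intensity, so even modest tracer enrichment could lead you to dismiss LIS-1 recruitment.

We would use the PEG, because chemistry matters more here than matching mass. Dextran accumulates in this region after breakdown, and different sizes do so almost simultaneously. PEG does not, although that contrast is unexplained and rests on little published work. We'll inject the gonads at least three hours before your session. Please record some tracer-only embryos first: intact pronuclei should be dark, and the spindle-to-cytoplasm ratio should then level off near one, matching free GFP in separate embryos. If it clearly overshoots, we'll try another dye or polymer before you calculate enrichment.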